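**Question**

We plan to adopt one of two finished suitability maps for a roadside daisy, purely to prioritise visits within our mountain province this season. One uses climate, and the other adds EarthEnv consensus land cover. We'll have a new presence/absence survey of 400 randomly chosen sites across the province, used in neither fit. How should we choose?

**Best answer**

Most people would worry about overfitting, but your independent survey takes care of that.

A subtler feature is a predictor that reflects two things at once, which can get the wrong one credited. Consensus scores reflect both cover and agreement among source maps, so suitability that drops with almost every class may be following uncertainty. Anyone claiming avoidance or edge habitat should first check whether suitable pixels have low maximum class scores.

That may be happening here, but it misleads only when you explain the predictions. You want occupied sites ranked first, in the very area you're surveying, and a daisy found through map disagreement is still found. Calculate both maps' AUC on the 400 sites, bootstrap the paired difference, and adopt the better map, or either if they tie.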